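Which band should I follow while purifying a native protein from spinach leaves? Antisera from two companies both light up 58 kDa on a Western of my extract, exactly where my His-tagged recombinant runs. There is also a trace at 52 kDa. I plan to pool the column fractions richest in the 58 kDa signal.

Antisera raised against overlapping regions can share a strong off-target, whoever sells them. Tags can also retard migration beyond their added mass, so both your clues could favour an unrelated protein while the trace is your target.

Test each band before pooling. Compare the immunogens, add an antibody to a separate region, and run untagged recombinant alongside. Probe equal loads of control and verified silenced leaves with every antibody. Follow whichever band drops on silencing, is recognised through unrelated regions and fits the untagged position. Without those controls, neither band is identified.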